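Dear student,

Read hastily, a transcript that reaches full strength despite cycloheximide, which blocks protein synthesis, seems to need no new protein. Yet it may have been suppressed at first and then caught up, probably through stress signalling and lost feedback. A late sample puts it in the wrong class.

Something similar follows deletion of a gene that mouse sperm precursors need. The deficient cells die within days, leaving those that escaped, so a late sample makes the deletion look inefficient. In both cases, later events wipe out an early difference. That brings me to your plan.

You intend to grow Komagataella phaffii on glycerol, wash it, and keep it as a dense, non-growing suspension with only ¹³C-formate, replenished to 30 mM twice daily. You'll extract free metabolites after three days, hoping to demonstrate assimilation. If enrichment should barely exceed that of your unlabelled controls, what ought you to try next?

You too would be judging from the aftermath, with three unobserved days in which turnover could undo the response. Your labelled molecules resemble the deficient cells, present early and scarce later, though for another reason. The yeast probably starve on so poor a fuel, and carbon from old biomass refills their pools. You might dismiss a working pathway, or wait longer still.

Try a shorter incubation. On formate alone, enrichment can peak and then fall by 72 hours despite feeding, although methionine holds its label. Make your main harvest at about 24 hours, adding samples at 2 and 72, since the timing rests on limited evidence. Assay the remaining formate at each feed, and harvest sooner if consumption slumps. Look first at serine and methionine, which label earliest.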